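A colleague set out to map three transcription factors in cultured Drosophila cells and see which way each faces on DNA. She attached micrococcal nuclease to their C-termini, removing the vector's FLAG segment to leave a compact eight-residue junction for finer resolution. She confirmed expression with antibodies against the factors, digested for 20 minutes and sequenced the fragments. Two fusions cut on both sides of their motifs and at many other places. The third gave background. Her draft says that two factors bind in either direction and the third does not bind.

Restore a linker of about 33 mostly hydrophilic residues before drawing either conclusion. Eight vector residues followed by 3×FLAG and a few joining residues will do, provided the epitope lies between factor and nuclease. Deleting it removed most of the tether. The third factor could be bound while its nuclease is held out of reach of DNA. Trimming may also have gained nothing for the others, since a flexible protein tail can probably govern the reach by itself.

The repeat should then proceed as follows.

1. Examine each factor's domains and tag the end expected to sit closest to DNA. For the two symmetric cutters, try the N-terminus. A factor with a fixed orientation can still cut both flanks, so the present patterns do not show binding in either direction.
2. Verify expression, and use any short version only beside its long counterpart. Include cells expressing free nuclear nuclease.
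3. Stop digestion about 30 seconds after adding calcium, and take both sites and orientation from that sample.
4. Scale fragment-end counts by genome size divided by mapped fragments. Subtract the control after scaling it likewise.
5. Check for clear enrichment at known targets over random regions. Roughly tenfold or more is a guide from yeast.
6. Orient motif matches with p < 0.001 by strand, average ends per base in 100 bp windows, and look for a dominant flank.
7. Withhold the 20-minute peaks with poor motifs until an independent assay supports them. Put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites. Random-like shape and clustering near strong sites would suggest stray cutting, without proving it.

The linker advice comes from few yeast proteins, and the effects of length and epitope composition have not been separated. Running both versions will show whether it holds for these fly factors.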